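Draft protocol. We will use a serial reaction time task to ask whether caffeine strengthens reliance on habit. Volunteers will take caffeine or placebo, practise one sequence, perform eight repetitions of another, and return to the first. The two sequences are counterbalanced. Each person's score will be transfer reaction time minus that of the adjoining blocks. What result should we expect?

Comments. Unequal sequence difficulty is the obvious worry, but counterbalancing covers it. However, each score spans a period of changing behaviour, and a summary dominated by the majority hides a distinctive minority. Mean particle size in a drug suspension can likewise look steady while a few large needles grow.

Here the minority is the opening trials. Gaze evidence suggests that adaptation to a switch, and readjustment afterwards, each emerge within two or three repetitions. Expect scores that probably understate disruption. Faster adaptation on caffeine could even pass for weaker habit.

1. Plot each group's median correct reaction time by repetition.
2. Prespecify initial cost as the first two transfer repetitions minus the last two of training.
3. Calculate adaptation as early minus late transfer, less the same difference in training.
4. Score recovery separately, and check split-half reliability before comparing individuals.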